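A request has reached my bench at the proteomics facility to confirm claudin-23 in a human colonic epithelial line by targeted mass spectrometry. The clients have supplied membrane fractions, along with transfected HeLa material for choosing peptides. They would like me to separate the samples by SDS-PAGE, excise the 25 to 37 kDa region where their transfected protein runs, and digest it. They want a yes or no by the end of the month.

Data from an in-gel digest come only from proteins that stopped within the excised piece, so my scalpel decides what the spectrometer can find. The requested slice assumes that native claudin-23 travels with the transfected form. Yet in T84 cells it can migrate near 130 kDa instead of 32, probably as an oligomer that resists SDS. I could deliver a confident no from the wrong slice.

I will therefore cut the whole lane, about 15 to 250 kDa, into consecutive slices and monitor the same unique peptides in each. I will also request two independent knockdowns and a non-silencing control of their line, at equal confluence and differentiation, and slice those identically. The HeLa material will establish peptide detection and the monomer position only.

I will assign the protein to whichever slices lose peptide signal in both knockdowns. Support for 130 kDa is limited to one line and one antibody, and preparation may matter, so I will report our own position and conditions. A high slice alone will not establish the complex's composition.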